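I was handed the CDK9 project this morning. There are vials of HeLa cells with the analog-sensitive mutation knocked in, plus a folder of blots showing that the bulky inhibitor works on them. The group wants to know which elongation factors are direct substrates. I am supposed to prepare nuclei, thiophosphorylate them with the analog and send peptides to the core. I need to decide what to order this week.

Those blots only tell me about inhibition. Native CDK9 levels might label so little that I would miss even SPT5. I'll order a tagged CDK9-AS construct to express in the knock-in cells, verify the increase by western, and check that cyclin T1 comes down with it, since unpartnered kinase won't help. That could multiply my site count, though I can't assume the benefit carries over to CDK9. I'll compare thiophosphate ester blots with and without it. If the untouched knock-in gives strong, specific labeling and known targets, the plasmid can stay frozen.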